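A histologist would naturally assume that formalin and paraffin extinguish fluorescent proteins, and reach for antibodies. Yet strongly expressed reporters can still be seen after simple dewaxing, probably because a cell packed with them needs only a fraction to survive.

Someone counting membrane vesicles by two surface proteins might likewise expect the detergent Tween-20 to abolish the signal. It can raise it, probably because each vesicle breaks into several pieces bearing both proteins. In both cases, the detector needs much less than an undamaged specimen.

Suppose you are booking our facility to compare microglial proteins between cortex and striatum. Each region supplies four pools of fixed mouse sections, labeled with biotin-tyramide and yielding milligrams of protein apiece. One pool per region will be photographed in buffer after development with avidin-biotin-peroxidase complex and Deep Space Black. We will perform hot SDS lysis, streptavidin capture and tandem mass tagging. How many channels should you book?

The photographed pools look spent, much as the embedded tissue and broken vesicles do. But our beads need only biotin attached to protein, the counterpart of the surviving reporter or marker pair. Writing those pools off would raise your standard errors by about 15% and make modest regional differences harder to see.

The comparison suggests survival, but it can't tell you the yield, and you shouldn't expect the gain seen with vesicles. This particular stain leaves protein abundances broadly similar, probably because hot detergent strips avidin from the biotin.

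Book eight channels plus no-primary controls, and send the stained pools as separate, clearly marked replicates. Keep them out of permanent mountant, which is untested. We will heat every sample in 4% SDS lysis buffer at 99 °C for an hour and randomize the channels. Small effects on individual proteins remain possible, so before comparing regions, check total signal before normalization and confirm by principal component analysis that each stained pool sits with its unstained partners.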